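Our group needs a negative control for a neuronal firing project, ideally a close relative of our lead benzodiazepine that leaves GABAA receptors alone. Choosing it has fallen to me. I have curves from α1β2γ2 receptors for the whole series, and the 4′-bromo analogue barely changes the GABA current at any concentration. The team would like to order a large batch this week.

What does this control have to guarantee? It must lack activity, and so far I only know that its net effect is small. With a halogen at 4′, it might enhance current through the classical site while suppressing it elsewhere. That balance need not hold in neurons, which would spoil every comparison with our lead.

Before ordering, I will test this candidate and a backup over 1–3000 nM, both alone and in 3 µM flumazenil. I will pre-apply the drugs, stimulate with EC10 GABA, and check the block against diazepam.

The deciding number is the current with GABA, flumazenil and candidate divided by the current with just GABA and flumazenil, corrected using time-matched controls. I want four or more independent experiments. A dose-related drop, with the plateau's confidence interval wholly under 1, disqualifies the candidate.

A candidate that is flat both ways can proceed to diazepam competition, in case it binds silently. Since masking has only sparse support at one subtype, I should also check my final choice in our own neurons.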